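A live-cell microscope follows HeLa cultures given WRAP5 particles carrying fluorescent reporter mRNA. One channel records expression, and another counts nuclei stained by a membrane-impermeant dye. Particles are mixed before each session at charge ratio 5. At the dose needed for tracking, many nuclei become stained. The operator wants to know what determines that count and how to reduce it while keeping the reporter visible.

Staining reflects membrane damage, while reporter fluorescence requires delivered mRNA. Free peptide probably drives the damage, and free peptide equals total peptide minus particle-bound peptide minus peptide stuck to the tube. Either subtracted term could grow during storage, so a fixed recipe need not have fixed toxicity. This mechanism is untested, but stored particles can be gentler and still express well. Therefore, hold assembled particles at 4 °C for 30–90 days, then image them beside fresh ones at equal dose and exposure. Prefer the stored batch if the stained fraction falls and fluorescence remains sufficient.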